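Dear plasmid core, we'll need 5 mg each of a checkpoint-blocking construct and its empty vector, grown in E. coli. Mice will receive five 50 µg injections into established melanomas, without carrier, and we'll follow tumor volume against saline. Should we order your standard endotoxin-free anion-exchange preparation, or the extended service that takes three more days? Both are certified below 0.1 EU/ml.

Dear colleagues, you're choosing between two processes with the same number on the certificate. Such a number makes products equal only in the property tested, and an experiment may respond to quite another. In flour analysis, amylase lots with identical labelled activity can leave very different amounts of starch undigested while the kit controls hardly move.

Our endotoxin assay resembles those controls, and your mice resemble the flour: they can respond to differences that the check misses. Immune stimulation from the preparation could inflate your benefit over saline, or provide a hidden adjuvant that you would mistake for the construct's own potency.

Please order the extended service for both plasmids. It adds three phase separations with 0.03 volumes of equilibrated Triton X-114, followed by isopropanol precipitation and one to two days of redissolving. Empty vector straight from the kit can slow tumors despite its certificate. People tend to blame CpG motifs, but extraction largely removes the effect, which points to a bacterial contaminant.

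There isn't much evidence on the size of this background, so we'll also save you some unextracted vector. Pilot it against saline and the extracted portion at equal dose and supercoiled fraction. Judge by growth curves, since survival can miss the difference, and keep extracted vector as your main comparator.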